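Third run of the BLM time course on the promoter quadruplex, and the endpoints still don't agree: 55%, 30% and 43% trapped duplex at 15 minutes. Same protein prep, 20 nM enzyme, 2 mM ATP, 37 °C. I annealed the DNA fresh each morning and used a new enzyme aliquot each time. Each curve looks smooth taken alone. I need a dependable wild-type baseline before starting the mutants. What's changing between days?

My best bet is the amount of active BLM, since smooth curves suggest something that affects the whole day's reaction. I'd check these in order:

1. Enzyme activity can vary with the aliquot and time spent diluted. Thaw quickly, mix gently, and dilute just before use in cold buffer with 0.1 mg/mL BSA, using low-binding tubes and volumes above 2 µL.
2. Daily annealing can give different mixtures of promoter quadruplex conformers, including intermolecular forms that yield the same duplex but may unwind at different rates. Check your time-zero lanes for a slower band. If it's there, track each band as a fraction of the whole lane to see which supplies the product. Make one batch at fixed DNA and KCl concentrations, heat to 95 °C for 5 minutes, cool slowly in a thermocycler, and store at 4 °C.
3. ATP or trap additions may vary. Use single-use, neutralised ATP aliquots and keep magnesium, trap concentration and timing fixed.

To separate the first two, test two enzyme aliquots against two independent anneals in one afternoon, sharing one master mix. See whether the differences follow the aliquot or the anneal. If all four agree, suspect daily reagents or handling. Subtract a no-enzyme control with trap for each anneal.

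Then collect three independent baseline runs, comparing initial rates and including a forked duplex as an activity standard. If some scatter remains, you can still start the mutants by running wild type alongside each and reporting relative rates.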